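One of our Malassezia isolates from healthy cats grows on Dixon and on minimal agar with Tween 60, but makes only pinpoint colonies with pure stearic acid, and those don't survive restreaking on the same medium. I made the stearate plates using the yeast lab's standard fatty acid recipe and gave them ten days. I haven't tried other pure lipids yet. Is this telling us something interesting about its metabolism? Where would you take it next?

Possibly, but the likeliest explanation is that Tween 60 supplies more than stearate. It contains substantial palmitate, so your isolate may be living on that. The pinpoint colonies probably grew on stored or carried-over lipid, which would explain their failure on restreaking.

Delivery is the other suspect. Stearic acid melts near 70°C and readily crystallises as plates are poured, even with a recipe that works for oleate. Also check whether the recipe uses Brij 58. It suits Saccharomyces, but in broth M. furfur and M. pachydermatis fail to grow with it, even on fatty acids that sustain them in Tergitol NP-40. Your isolate on agar may differ, so compare both detergents with and without palmitate.

I would wash the cells, starve them in lipid-free medium for about two days, and spot tenfold dilutions onto the same minimal base with the following additions, keeping the detergent constant at 1% Tergitol NP-40:

- Test palmitate, stearate and oleate separately at 0.1 and 1 mM, using at least 99% pure material. Growth on palmitate would explain the Tween result.
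- Combine stearate with a tenth as much oleate, alongside that oleate dose alone. Growth only on the mixture suggests a need for unsaturated lipid, which is plausible because some Malassezia lack the usual desaturase.
- Compare Tween 60 with and without stearate to detect inhibition by the acid. Add a plate of Tween 60 without the detergent to check detergent toxicity.
- Use detergent alone to measure background. Matching pinpoints here would mean stearate contributed nothing visible.

Disperse the stearate in Tergitol NP-40 at 75 to 80°C, add it to hot agar, and check the set plates for crystals. If it still precipitates, try complexing it to fatty-acid-free BSA. Incubate bagged plates at 32°C for two weeks, with Dixon as a viability control, and count growth as real only if it survives two restreaks.

It becomes interesting if palmitate sustains growth while well-dispersed stearate repeatedly fails. At that point, identify the isolate by ITS or D1/D2 sequencing and compare it with the type strain and your other cat isolates. Following labelled stearate into cellular lipids by GC-MS would then help separate poor uptake from poor conversion.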